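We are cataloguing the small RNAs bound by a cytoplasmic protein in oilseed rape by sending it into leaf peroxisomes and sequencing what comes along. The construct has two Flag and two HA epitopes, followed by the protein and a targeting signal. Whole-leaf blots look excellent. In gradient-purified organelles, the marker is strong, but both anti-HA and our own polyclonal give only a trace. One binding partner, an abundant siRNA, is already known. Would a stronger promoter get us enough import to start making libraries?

You may already have enough. Heavily expressed HA fusions can carry small RNAs into plant peroxisomes efficiently while hardly showing up there themselves. Your blot reflects survival and retention along with entry. The weak polyclonal signal makes mere loss of the epitopes unlikely, but it leaves delivery untested. Let the known siRNA settle it.

First, get a matched line without the targeting signal, and confirm that the targeted version has its signal exposed at the very end. Since you have a polyclonal, add an untagged version, which may be easier to detect inside. Anyone without such an antibody would do well to use a minimal tag.

Next, process the lines together, using about 20 grams of fresh, never frozen, leaf for each peroxisome preparation. Save both RNA and protein.

Then run separate marker and fusion blots. The fusion needs more peroxisomal protein, so test ascending amounts and disclose the difference.

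Most importantly, measure the siRNA in biological replicates. You want it in every total extract, but in peroxisomes only when the signal is attached, with comparable marker recovery throughout. Given that result, go ahead regardless of the trace band. With neither RNA nor convincing protein, import remains open, and I would suspect a buried C-terminus.

Finally, compare your catalogue with an immunoprecipitate of the untargeted protein bearing the same tag. Extra RNAs in the organelles can be real, probably because they build up and remain trapped after dissociating. Use immunoblots or mass spectrometry to check that another RNA-binding protein was not their carrier.

You will only recover RNAs that survive inside, and their counts give neither binding affinity nor the proportion of fusion imported. Support for all this is limited to two proteins in one laboratory's Arabidopsis work, and tag-driven degradation or export is still conjecture. Your matched lines are the check for oilseed rape.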